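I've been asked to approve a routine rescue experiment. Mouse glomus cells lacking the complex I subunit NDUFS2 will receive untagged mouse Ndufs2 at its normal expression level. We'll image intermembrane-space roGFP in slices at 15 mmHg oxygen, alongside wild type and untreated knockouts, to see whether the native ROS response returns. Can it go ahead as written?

I'd be judging a rescue from just one compartment, which can mislead when the rescuing protein makes the signal in a new place. Yeast NDI1 is the case I have in mind. It restores the intermembrane rise while reversing the usual matrix fall, probably by leaking electrons on that side.

But that takes a different enzyme with its own chemistry. We're putting back the very subunit that was deleted, so whatever assembles is ordinary complex I, in its ordinary orientation. We introduce no new source.

I'll approve the plan. We'll follow F400/F484 through hypoxia and recovery, check the probe with 0.1 mM hydrogen peroxide, and compare the rise with wild type.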